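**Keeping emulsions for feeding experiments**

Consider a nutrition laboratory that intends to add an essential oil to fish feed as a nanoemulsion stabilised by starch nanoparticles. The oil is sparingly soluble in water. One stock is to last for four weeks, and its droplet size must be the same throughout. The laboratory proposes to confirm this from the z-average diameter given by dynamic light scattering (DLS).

Qualify the stock by analytical centrifugation before depending on DLS. Measure replicates with both techniques when newly made and after four weeks under the intended storage conditions. Draw the volume-weighted distributions on common axes, and examine them for a displaced peak, a tail at large diameters or a second population. Give a standard deviation beside every mean. Taking the oil's density for the droplets omits the denser starch layer, so interpret the sizes comparatively.

The reason for this effort is that a constant z-average does not guarantee constant droplets. Dodecane nanoemulsions stabilised by copolymer particles coarsen as oil migrates from smaller droplets to larger ones, a process called Ostwald ripening. Their polydispersity rises about twofold in a month, yet the growth mysteriously escapes the z-average. An essential oil coated with starch could prove equally deceptive.

If both techniques show an unchanged stock, the laboratory can use a single batch and monitor it by z-average and polydispersity. If width or coarse fraction rises beyond the variation among replicates, it should abandon the four-week stock and prepare the emulsion fresh.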